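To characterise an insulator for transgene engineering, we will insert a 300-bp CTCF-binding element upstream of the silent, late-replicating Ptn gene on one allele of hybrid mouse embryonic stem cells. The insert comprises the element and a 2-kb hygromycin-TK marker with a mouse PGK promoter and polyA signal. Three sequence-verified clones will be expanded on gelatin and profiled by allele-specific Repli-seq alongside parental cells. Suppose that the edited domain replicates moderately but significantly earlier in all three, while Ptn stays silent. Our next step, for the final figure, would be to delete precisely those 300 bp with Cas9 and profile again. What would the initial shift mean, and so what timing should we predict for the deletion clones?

If we lay the edited allele beside its parental counterpart, they differ by about 2.3 kb, of which only 300 bp is our element. The rest is a transcription unit driven by a strong housekeeping promoter. An active PGK promoter brings acetylated, accessible chromatin and transcription into a late domain, and that could favour earlier origin firing without any help from CTCF. Hygromycin selection would also have recovered precisely those clones in which the cassette was active.

Silent Ptn does not exclude this, since it tells us nothing about transcription of the marker. Agreement among three clones argues against a clonal accident, but all three carry the same cassette. The untouched homologue controls well for gelatin, partial differentiation and sorting differences, while the parental profile accounts for any inherent timing difference between the haplotypes. So we can believe in a local effect of the insertion, although none of these comparisons identifies the part responsible.

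Could the element do it alone? It might alter contacts or shield the region from its late surroundings. However, binding CTCF or forming a boundary does not in itself supply an early initiation signal, and an insulated stretch of silent chromatin has no obvious reason to replicate sooner. The active promoter is the more plausible driver.

Our proposed deletion leaves that promoter in place. Even a return to late replication would be ambiguous, because the element might simply have been protecting the cassette from silencing.

We should predict that the 300-bp deletion clones will stay earlier-replicating. The initial shift shows an effect of the whole insert, probably from PGK-hygromycin-TK, an attribution we consider likely but unproven. For the final figure, we should instead remove the marker, including its promoter, and profile the element alone before crediting it with any timing effect.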